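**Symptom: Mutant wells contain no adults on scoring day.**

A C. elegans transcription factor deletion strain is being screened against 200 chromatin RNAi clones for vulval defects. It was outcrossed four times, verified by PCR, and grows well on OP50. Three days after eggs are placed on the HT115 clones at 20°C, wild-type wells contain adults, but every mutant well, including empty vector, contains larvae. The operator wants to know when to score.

**Cause.** Every feeding RNAi result reflects a change of diet as well as a knockdown, and HT115 alone can expose mutations that OP50 conceals. In RB2355, a background mutation in the copper importer gene *chca-1* has little effect on OP50 but makes development on HT115 take about twice as long. PCR of your deletion cannot detect such a passenger. Simply scoring later risks screening for modifiers of the wrong gene.

**Remedy.**

1. Bleach the received stock, your outcrossed line and wild type onto OP50 and pure empty-vector HT115. Do not transfer by chunking or picking, since 1% OP50 can mask the delay. Record time to mid-L4 for three replicates of more than 50 animals, allowing five days or longer.
2. Run an independent null alongside them, preferably a CRISPR deletion in your wild type. Normal growth implicates the stock's background, and screening with the new allele is then the simplest fix.
3. To keep the original allele, outcross further and isolate several homozygous lines. The chance of retaining a passenger is (1 − r)^n, for recombination fraction r and n selected meioses. Four meioses leave about 6% if it is unlinked and 81% at 5 cM.
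4. Test all lines on pure HT115 while maintaining siblings on OP50. Accept deletion homozygotes that match the independent null. Delay in every line does not exclude a linked passenger.
5. If delay remains, test 10 µM copper chloride. Rescue points to copper deficiency, but finding the gene requires mapping, sequencing and transgenic rescue. Then select recombinants by genotyping both loci. Adding copper to the screen would only conceal the mutation.
6. Now set the scoring time. Compare each clone with the same genotype on empty vector, and repeat hits in the independent null.

**Caution.** This problem is known from one stock, and its frequency is unknown. A delay shared by independent alleles and rescued by the intended gene belongs in your baseline.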